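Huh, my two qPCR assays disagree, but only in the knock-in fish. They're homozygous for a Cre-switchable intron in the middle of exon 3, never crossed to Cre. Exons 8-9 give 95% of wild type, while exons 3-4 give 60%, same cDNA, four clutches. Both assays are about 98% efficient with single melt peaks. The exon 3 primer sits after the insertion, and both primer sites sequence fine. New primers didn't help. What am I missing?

Both assays are probably right, and roughly a third of your transcripts lack the exon 3 primer site. The cassette splits exon 3 into two smaller exons, and even without Cre its donor may splice straight to exon 4, dropping the downstream half. Skipping of the whole exon or a cryptic acceptor beyond your primer site would look similar. Exons 8-9 still count those transcripts, provided they escape decay. Some artificial introns splice cleanly and others don't, so confirm this in your fish.

Run endpoint RT-PCR from exon 2 to exons 4 and 5 on your existing cDNA, alongside wild type, and sequence every product. Look for a band unique to the knock-in, shorter by the length of the downstream half, using nanopore amplicon sequencing if the bands won't separate. Then quantify it with a junction-specific qPCR, since endpoint PCR favors short products. If you see only the normal product, use 5' RACE to look for transcripts starting downstream of the insertion.

Check the reading frame from the sequence, since total RNA can look near normal even with a frameshift. If the missing length is divisible by three, the product could retain function and survive Cre, spoiling your knockout. If not, Cre should still give a null, but the allele may already be partly impaired. Inject Cre mRNA at the one-cell stage, then repeat the RT-PCR and both qPCRs and compare with the null phenotype, if known.

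If the uninjected fish are healthy and Cre gives a true null, the line may be usable with both wild-type and Cre-negative homozygous siblings as controls. Otherwise, move the intron to a site with stronger splice context and more exon on either side, where losing the downstream half gives a frameshift and an early stop.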